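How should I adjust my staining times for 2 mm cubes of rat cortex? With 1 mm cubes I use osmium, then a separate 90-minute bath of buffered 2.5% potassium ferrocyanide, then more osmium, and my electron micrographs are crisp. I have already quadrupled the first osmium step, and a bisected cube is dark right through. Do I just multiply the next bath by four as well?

Establish that bath's duration separately, either by following a validated 2 mm protocol from start to finish or by testing. Try 1.5, 6, 12, 18 and 24 hours, hold later steps constant, and take the shortest giving good edge and core contrast under the electron microscope. Multiplication alone is unreliable because ferrocyanide can also leach osmium, beginning outside. Too little time leaves gradients, while extreme soaks at room temperature can destroy the cube. Labs dispute the safe maximum, but 17–22 hours at room temperature plus subsequent osmium can work well at your size.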